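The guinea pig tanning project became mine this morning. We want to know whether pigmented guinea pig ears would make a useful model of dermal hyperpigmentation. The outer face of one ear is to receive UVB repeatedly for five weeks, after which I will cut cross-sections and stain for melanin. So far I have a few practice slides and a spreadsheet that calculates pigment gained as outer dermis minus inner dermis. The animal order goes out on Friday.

I should order matched animals for sham irradiation and compare each face, and their sum, with those. The spreadsheet treats the inner dermis as unchanged. Yet in C57BL/6J mice, repeated UVB on one face can lower dermal melanin on the other, leaving the total near normal. With matching baselines and a conserved total, subtraction would double the real gain. That pattern rests on one laboratory's work and may not hold in guinea pigs, so I need to check.

I will stain and threshold both groups together, trace dermis separately from epidermis on each side of the cartilage, and average melanin area per millimeter of ear length within each animal. From the group means, I will calculate treated outer over sham outer, treated inner over sham inner, and treated sum over sham sum, all with confidence intervals. The epidermis gets its own set.

The inner-face result tells me whether the spreadsheet's reference moved. I can claim net dermal accumulation only if the sum rises. Opposing changes with a steady sum would mean an altered distribution.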